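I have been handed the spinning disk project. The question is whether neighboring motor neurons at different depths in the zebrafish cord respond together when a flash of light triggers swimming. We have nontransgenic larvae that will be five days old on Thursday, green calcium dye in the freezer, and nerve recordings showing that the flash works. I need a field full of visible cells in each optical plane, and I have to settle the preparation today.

Most people would begin by scraping away muscle so that dye could reach the cord. But I want motor neurons specifically, and their axons in the muscle are the likely way in. Scraping might destroy that route, spoil my nerve recording and let interneurons load. Nobody has put numbers on those risks, but skinning is sufficient, and optical sectioning won't tell me a cell's type. So I'll take off the skin alone and give the dye its whole hour, since hurrying may leave faint somata.

For Thursday, I'll take up 50 µg of Calcium Green-1 AM in 20 µL of 1:4 Pluronic F-127:DMSO, then make a 1:50 dilution in Ringer's. With the fish under 0.02% tricaine, I'll peel both sides at midbody, keeping my tools out of the muscle. It gets sixty minutes in dye under foil, a thorough rinse, 0.1 mM α-bungarotoxin for paralysis, and a washout of the anesthetic.

At the confocal, I'll put the electrode on an intermyotomal cleft and acquire one plane at a time at around 20 Hz, dropping frames contaminated by the flash. For each soma I'll subtract background, average about ten quiet frames for F0, and compute (F − F0)/F0. I'll provisionally call 10% a response, then see whether that clears this camera's noise between swims. Some loaded cells will stay quiet, which is normal.

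I should get upward of eight in ten local motor neurons, few sensory cells, and around one stray per twenty labeled. Support for that is slim and comes from Rhod-2, so I'm assuming the green dye behaves alike. I'll borrow some motor neuron GFP fish, load Rhod-2 AM the same way, and count both green cells that are red and red cells that aren't green. Its weak responses make it useful only for that count. If we need certainty about every cell, we'll need genetic labeling.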